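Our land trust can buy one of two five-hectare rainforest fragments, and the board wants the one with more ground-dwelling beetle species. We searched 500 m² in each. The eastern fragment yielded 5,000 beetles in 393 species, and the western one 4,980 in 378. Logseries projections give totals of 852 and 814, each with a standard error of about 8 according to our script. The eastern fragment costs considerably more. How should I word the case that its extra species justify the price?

Hold off on that case, because these samples do not establish which fragment is richer. Your α values are about 100 and 95, so errors of 8 match √(0.69α). Look in the script for Fisher's species-count variance. It stops growing near α ln 2, and applying it to a projected total overlooks that you searched just 1% of each fragment.

Rebuild the comparison from the field counts.

1. For each fragment, list species s, individuals n, searched area a and full area A, using the same area units.

2. Confirm that singletons outnumber doubletons about two to one, and run a chi-squared test of logseries fit.

3. Obtain α from s = α ln(1 + n/α). Put ω = aα/n and S = α ln(1 + A/ω).

4. Define U = S − s, x = a/(a + ω) and X = A/(A + ω). Then use Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), which covers both the unseen species and the fitted parameters. The variances come to roughly 1,170 and 1,100, so the standard errors are 34 and 33.

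5. Test the calculation on artificial surveys. Generate richness from Binomial(S, p), with p = ln(1 + a/ω)/ln(1 + A/ω), assign abundances k ≥ 1 with weights xᵏ/k, and refit many times. The spread of estimates should match your standard errors.

6. Treating the surveys as independent, add the variances and take the square root. The difference of 38 species has a standard error near 48, so its 95% interval runs from about −55 to +130.

The script made that gap look like more than three standard errors, when it is less than one. Even the corrected interval assumes that both fragments follow a logseries without clumping, and projections beyond twice the searched area lack field validation. Advise the board to sample further or to decide on price and other conservation merits.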